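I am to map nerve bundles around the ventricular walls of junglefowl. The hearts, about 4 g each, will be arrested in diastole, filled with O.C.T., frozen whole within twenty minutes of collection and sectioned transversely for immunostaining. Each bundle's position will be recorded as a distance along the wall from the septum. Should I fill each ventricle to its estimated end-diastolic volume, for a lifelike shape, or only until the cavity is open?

The obvious concern is that the antigens will decay, but twenty minutes leaves little time for that.

I am less comfortable about freezing a liquid inside the very thing I want to keep intact. Watery contents swell as they solidify, while a wet casing loses its stretch as it cools. A load that sits easily at room temperature can therefore become too much, and the weakest part gives.

My casing is the heart, and its weak part is the thin right free wall. If that splits and gapes, I lose the continuous line along which I measure, and perhaps the bundles at the tear. I could end up mapping a nerve-poor patch that no living bird has. Inspecting the hearts after injection wouldn't warn me, because the damage comes later.

So I'll take the smaller fill. In small bird hearts, even one predicted stroke volume can rupture the right wall during freezing, probably through that swelling, and an end-diastolic fill is about three times the working amount. That amount is a rule of experience: half the stroke volume, estimated in millilitres as 0.175 × M^1.05 for heart mass M in grams. At 4 g, I need about 0.38 mL per ventricle, with any excess withdrawn before freezing. I'll section a few spares first, look for splits and escaped medium, lower the fraction if they tear, and then use one fraction for the whole map.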